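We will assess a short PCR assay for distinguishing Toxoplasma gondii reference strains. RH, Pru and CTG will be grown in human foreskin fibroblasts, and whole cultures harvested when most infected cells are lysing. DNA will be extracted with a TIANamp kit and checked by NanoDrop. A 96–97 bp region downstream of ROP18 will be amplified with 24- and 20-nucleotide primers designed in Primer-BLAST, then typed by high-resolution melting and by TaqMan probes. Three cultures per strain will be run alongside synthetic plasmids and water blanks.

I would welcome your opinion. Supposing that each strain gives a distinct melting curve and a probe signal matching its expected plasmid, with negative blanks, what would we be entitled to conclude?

Whole cultures will contain fibroblast DNA, which NanoDrop counts along with parasite DNA and which water blanks do not control for. Could a human product be mistaken for the target? It would have to amplify with both parasite primers, bind a type-specific internal probe, and do so differently for each strain in agreement with the corresponding plasmid. All three strains share the same host background, so a human product would be common to them and could not plausibly explain this pattern. Lysing cultures also supply abundant parasite template. Host DNA therefore does not threaten the interpretation.

Melting and probe binding give complementary evidence of sequence differences, the plasmids anchor the assignments, and the negative blanks argue against reagent contamination. Agreement among three cultures per strain shows repeatability.

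You would be entitled to conclude that the assay correctly distinguishes RH, Pru and CTG, the Type I, II and III reference strains, by both methods in DNA from unpurified cultures.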